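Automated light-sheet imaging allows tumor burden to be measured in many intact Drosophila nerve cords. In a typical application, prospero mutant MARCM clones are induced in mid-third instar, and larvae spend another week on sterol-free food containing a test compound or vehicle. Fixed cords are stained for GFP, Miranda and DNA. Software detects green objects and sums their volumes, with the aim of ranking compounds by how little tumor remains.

Segment tumors from Miranda, and measure GFP only afterwards. By this stage, mutant neuroblasts are quiescent-like and many have lost GFP, so green volume can make surviving tumors appear cleared.

Count all cells in contiguous supernumerary Miranda-positive clusters, accepting nuclear staining. Exclude solitary normal neuroblasts by their positions in controls of equal age and diet. Rank compounds on these totals, reporting the GFP-positive share separately for each treatment.

Because clustering is an unvalidated proxy for lineage, verify that the software finds no clusters in uninduced animals and reproduces GFP counts in young clones.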